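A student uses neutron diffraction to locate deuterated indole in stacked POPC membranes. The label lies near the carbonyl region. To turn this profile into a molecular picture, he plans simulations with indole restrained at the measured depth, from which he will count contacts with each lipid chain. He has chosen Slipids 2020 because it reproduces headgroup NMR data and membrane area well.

1. Why is that justification insufficient?

The update distorts the upper sn-1 chain and equalizes ester depths without affecting area, potentially misassigning contacts.

2. What should he check?

In indole-free bilayers, he should compare both releases' upper-chain order with NMR, flagging sn-1 C2 or C3 hydrogens that differ by over 0.02. The sn-1 ester should also be deeper than sn-2 beyond block-averaged error.

3. Which release should he prefer?

These checks favor the original. Because support is limited and solute effects are unknown, he should recount key contacts under both.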